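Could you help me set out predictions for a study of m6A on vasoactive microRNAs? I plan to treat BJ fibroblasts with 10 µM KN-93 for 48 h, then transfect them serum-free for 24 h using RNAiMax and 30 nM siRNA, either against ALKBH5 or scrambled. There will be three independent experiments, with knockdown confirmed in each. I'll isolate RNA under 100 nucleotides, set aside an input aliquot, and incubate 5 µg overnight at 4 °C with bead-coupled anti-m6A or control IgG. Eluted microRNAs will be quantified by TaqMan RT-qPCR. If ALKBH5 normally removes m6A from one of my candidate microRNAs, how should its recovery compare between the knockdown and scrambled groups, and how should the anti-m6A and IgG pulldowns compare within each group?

Removing a demethylase should leave a larger fraction of your candidate carrying m6A, and so a larger fraction available to the antibody. The question is whether anything else differs between the groups enough to imitate or hide that.

Transfection stress could change microRNA abundance, and more microRNA going in would give more coming out. However, both groups receive the same KN-93, serum withdrawal, lipid and siRNA concentration, so that stress should largely cancel. A change in abundance caused by ALKBH5 loss itself would not cancel against scrambled, but your input aliquot covers it. Express each pulldown as a percentage of that same microRNA in its own input, and a doubling of abundance alone leaves the figure unchanged. Loading equal masses would not achieve this by itself, because the 5 µg is mostly tRNA. That bulk RNA should also give similar competition for the beads in both groups, so stress is unlikely to create a false enrichment.

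Timing matters more for the size of the effect. Within 24 hours, existing ALKBH5 protein has to decline, and many mature microRNAs made before the knockdown will still be present. Since ALKBH5 is mainly nuclear and may act on the precursors, this older pool could dilute the change. That would make the increase smaller without reversing it, so a flat result at this time would be weak evidence against your hypothesis.

Predict higher input-normalised anti-m6A recovery of the candidate after ALKBH5 knockdown than with scrambled siRNA, probably by a modest margin. Within each group, anti-m6A should recover more than IgG, with the larger gap in the knockdown, although the scrambled sample could lie near background if ALKBH5 normally removes nearly all of the mark. IgG recovery should be low and similar in both groups. In qPCR terms, the anti-m6A Ct should be lower than the IgG Ct, and closer to its input Ct after knockdown.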